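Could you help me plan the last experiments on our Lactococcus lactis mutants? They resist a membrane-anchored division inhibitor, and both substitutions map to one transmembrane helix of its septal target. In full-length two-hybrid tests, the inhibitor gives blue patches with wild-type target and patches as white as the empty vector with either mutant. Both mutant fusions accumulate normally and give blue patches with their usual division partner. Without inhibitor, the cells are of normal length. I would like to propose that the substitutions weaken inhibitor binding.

Your reading is the right one to pursue. Full-length two-hybrid tests can mislead when a resistant target gives unchanged colour, because that signal can persist even though recruitment in native cells has failed. That situation calls for imaging and a retest with only the inhibitor's localizing segment. Your mutant signals fall to background, so there is no persistent signal hiding a defect, and you can continue with the full-length proteins.

1. Repeat the plates with independent transformants, keeping the positive, empty-vector and division-partner controls together. The partner control argues against a generally misfolded target.
2. Co-immunoprecipitate inhibitor and target from Lactococcus strains carrying each allele at the native locus. Include input samples and an untagged control.
3. Divide recovered inhibitor by recovered target, and normalize that ratio to wild type in each biological replicate.

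If recovery drops, report that the substitutions weaken the interaction and that this probably explains resistance. Normal cell length gives you no reason to invoke hyperactivation. Avoid quoting a change in affinity, since neither assay measures it.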